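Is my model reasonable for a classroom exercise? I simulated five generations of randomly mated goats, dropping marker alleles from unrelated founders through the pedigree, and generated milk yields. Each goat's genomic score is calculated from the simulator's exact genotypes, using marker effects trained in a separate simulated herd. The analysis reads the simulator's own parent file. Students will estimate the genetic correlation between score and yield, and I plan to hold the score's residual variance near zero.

Most people would fix that residual at a tiny value and omit the residual covariance, and here that is right. Those terms need estimating when genotyping mistakes, imputation or wrong parents make scores depart from the recorded pedigree. Your scores use exact genotypes, and your pedigree is the one that generated them, so there is no such noise to absorb. Fit the two-trait animal model as planned, leaving the residual for yield free. Have students divide the genetic covariance by the square root of the product of the genetic variances.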